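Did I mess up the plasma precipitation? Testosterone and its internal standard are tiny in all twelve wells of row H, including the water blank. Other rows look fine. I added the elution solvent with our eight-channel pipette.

Probably not. My bet is that the pipette channel serving row H delivered little or no elution solvent. Working across a plate, the same channel feeds all twelve wells in a row, and your water blank had no protein to precipitate but failed too.

I'd check these in order:

1. A loose tip or leaking seal shorted the elution. If you haven't dried the eluates, compare row H's volumes with row G's. Then draw up elution solvent with fresh, prewetted tips and look for a low level or dripping. If that channel fails again, replace its seal or have it serviced. A pass doesn't exclude a loose tip on the day.

2. The same channel missed another addition. Reconstitution is the main candidate, if you used that pipette for it. Look for low or dry wells, bring them to the intended volume, mix and reinject. Missing the internal standard alone wouldn't explain the low testosterone.

3. Row H wasn't collected or injected properly. Check the collection plate's alignment, and if volumes look normal, inject one H extract from a vial alongside a good G extract. If the signal returns, check the plate's seating and the autosampler's plate settings.

Keep the extraction plate, because the testosterone is probably still on it. Put a clean collection plate underneath, elute row H again with the usual volume using a single-channel pipette, and finish as normal. Finding the missing internal standard there confirms the cause and rescues the samples in one go.

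If the internal standard went in before extraction, the ratios should still hold. Check that its areas meet your usual limits and any row H QCs pass, and record the second elution. If the plate is gone or nothing comes off, extract fresh aliquots for that row with a blank and QCs.

Next time, prewet the tips three times and glance across all eight liquid levels before dispensing, since organic solvents drip easily.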